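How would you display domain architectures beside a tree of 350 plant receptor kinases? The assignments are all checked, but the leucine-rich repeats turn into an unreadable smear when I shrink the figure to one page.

I'd collapse each run of leucine-rich repeats into one block and put the repeat count in a narrow bar chart alongside. With 350 tips on a page, each row gets only about 0.65 mm, so individual repeats and their outlines will always blur together.

Merge consecutive repeats separated by less than about 20 to 30 residues, for display only, and keep island domains as visible interruptions. Draw plain rectangles without borders, using pale grey for the repeats, one dark colour for the kinase, and black for the transmembrane segment. Save three or four bright, colourblind-safe colours for the features that distinguish groups, such as islands and malectin-like domains. Keep lengths to scale and align the proteins on the transmembrane segment, so the kinases line up and differences in ectodomain length stand out.

Use a rectangular, ladderized tree taking about a third of the width. Replace tip names with labelled subfamily strips, and point out a few landmarks, such as BRI1, FLS2 and CLV1 or their orthologues. In R, ggtree with a geom_rect panel gives you full control over the alignment. iTOL's protein domain dataset is quicker if you'd rather not code.

If your message is mainly about differences between subfamilies, collapse the tree to 20 to 30 clades and show one real representative for each, labelled with the number of proteins and the range of repeat counts. That leaves room to draw individual repeats and often makes the better main figure. If the message is domain gain and loss, a presence and absence grid beside the full tree is easier to scan.

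Either way, supply the fully labelled tree with every repeat as a tall, searchable supplementary PDF, and say in the legend how repeats were merged. Export the main figure as vector art at its final size, with text of at least 6 to 7 points, and print it once, since screen rendering can make thin rows look misleadingly uneven.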